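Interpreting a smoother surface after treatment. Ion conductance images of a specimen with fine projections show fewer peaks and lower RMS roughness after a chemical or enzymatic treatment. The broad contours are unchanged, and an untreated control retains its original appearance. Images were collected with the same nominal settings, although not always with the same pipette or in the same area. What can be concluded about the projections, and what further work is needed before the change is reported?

You can conclude only that fewer projections were detected. They may have been removed, shortened or flattened, but thinner or more flexible ones can remain and escape detection. Narrow, upright ones can vanish entirely, because walls parallel to the pipette barely obstruct the current. A blunter pipette or a different area could also give this result, and neither unchanged contours nor the untreated control excludes those explanations.

Image the same areas before and after treatment with one pipette, in the same buffer, alongside a mock treatment. Check its resistance between scans, and repeat with finer pixels and a smaller current drop. For upright projections, tilting the pipette and its hopping axis may also help. Projections that reappear were being missed. Use at least three independent preparations and identical flattening and peak thresholds.

Before claiming loss, confirm it by electron microscopy or suitable fluorescence labelling. Until then, report reduced apparent roughness and peak density.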